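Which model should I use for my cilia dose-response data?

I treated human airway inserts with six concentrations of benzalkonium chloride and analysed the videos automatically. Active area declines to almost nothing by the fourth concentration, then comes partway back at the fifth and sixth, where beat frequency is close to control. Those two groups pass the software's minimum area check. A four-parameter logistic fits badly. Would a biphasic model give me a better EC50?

The return of motion above a dose that nearly stopped it is the warning sign. Those inserts may be largely dead. Debris or detached cells might supply the movement, though that explanation is unproven. Area and frequency share one pixel signal, so passing the area check settles nothing.

Before changing models, repeat with health assays on the filmed inserts. Sample basolateral lactate dehydrogenase (LDH), film, wash, measure resistance, run resazurin and fix some for histology. Viability is 100 × (sample − blank)/(vehicle − blank), with vehicle from the same donor and run.

Drop an insert from both fits when low viability is corroborated by high LDH, barrier collapse or cell loss, and report it as cytotoxic. Start at 50%, check against pilot histology, then lock it. That cutoff is unvalidated, so also try 30%, 70% and no exclusions.

Retain low areas from living inserts, accepting frequency only for visible beating above the noise floor. If a curve is no longer supportable, report your highest no-effect and lowest effect concentrations.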